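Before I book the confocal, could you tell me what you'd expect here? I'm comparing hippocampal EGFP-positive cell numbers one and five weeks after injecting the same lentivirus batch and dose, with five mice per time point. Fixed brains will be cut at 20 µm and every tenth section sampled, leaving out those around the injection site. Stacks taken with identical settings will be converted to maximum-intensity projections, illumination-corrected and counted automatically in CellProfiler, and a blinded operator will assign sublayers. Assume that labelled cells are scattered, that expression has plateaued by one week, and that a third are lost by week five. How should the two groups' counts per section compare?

Your comparison depends on counting about the same fraction of labelled cells at both times, so I would check what could change that fraction.

Projection could merge neighbours, especially in the more populated one-week sections, and hide some of the loss. However, a 20 µm section is only one or two cell bodies deep. As a rough illustration, with 100 labelled cells per mm² and merging whenever centres fall within 10 µm, about 3% would have a neighbour that close, costing under 2% of the count. At two-thirds the density you would lose about 1%, which barely moves the ratio. Serious compression would need local densities around ten times higher, and your cells are scattered, with the crowded injection region excluded.

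Dim cells or bright processes would matter if their detection changed with time. With expression at a plateau and identical imaging and analysis, they should produce similar proportional errors in both groups. A look at the CellProfiler outlines on a few images from each time point will confirm that it is picking out cell bodies.

Sectioning also overcounts cells, because those cut at a surface still appear as profiles. The count scales roughly with section thickness plus cell diameter, and that factor cancels if size is stable. Even growth from 10 to 12 µm would raise the later count by only about 7%, moving the ratio from 0.67 to 0.71. Your sampled sections are 200 µm apart, so no cell body will be counted twice.

I would expect the five-week mice to show about two-thirds as many EGFP-positive cells per section as the one-week mice, for example 40 against 60. Use matched anatomical levels and the same exclusion distance in both groups. Variation between injections will blur the observed ratio, but I see no reason for a substantial systematic shift, so go ahead and book.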